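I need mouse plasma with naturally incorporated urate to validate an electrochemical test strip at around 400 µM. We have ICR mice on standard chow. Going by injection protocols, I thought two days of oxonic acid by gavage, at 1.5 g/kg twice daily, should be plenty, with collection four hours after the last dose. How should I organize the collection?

Pilot before collecting, because injected doses are a poor guide and laboratories' results conflict. Your regimen can leave urate near saline levels, apparently through incomplete uricase inhibition. Adding 1.5 g/kg inosine per dose gives only about 120 µM, so plan on spiking plasma to reach 400 µM. Check saline, each compound and the combination by a reference assay at one, two, four and eight hours. Oral potassium oxonate alone, at 250 mg/kg daily for seven days, can raise urate in Kunming mice, but with kidney injury and no assurance of reaching your target.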